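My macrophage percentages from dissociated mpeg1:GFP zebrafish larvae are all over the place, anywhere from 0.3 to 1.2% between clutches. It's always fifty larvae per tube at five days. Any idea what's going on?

Uneven dissociation is my first suspect, because it changes both how many macrophages you release and how many other cells you count. Split one clutch into three tubes and process them separately, imaging ten siblings to count GFP cells in a fixed tail region. Scatter between tubes points to preparation, while tight replicates with imaging differences between clutches point to the fish.

1. Digestion may be varying. Try 1 ml of 0.25% trypsin with EDTA and about 2 mg/ml collagenase at 28 to 30°C, pipetting every five minutes until no trunks remain. Stop with cold serum, filter at 40 µm and record live cells per larva.

2. Clutches may differ in genotype. A hemizygous outcross gives only half carriers, and silencing can dim expression. Screen larvae for GFP before pooling.

3. Debris and autofluorescence may be distorting the gates. Use a viability dye, plot GFP against a neighbouring channel with a nontransgenic control, and collect at least 500 positive events.

4. The larvae may really differ. Keep density and feeding consistent, and exclude delayed or unhealthy fish.

Add counting beads and report macrophages per larva too, since that reveals whether only the denominator is moving. If flow stays noisy and you just need numbers, imaging is usually the more reliable measure.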